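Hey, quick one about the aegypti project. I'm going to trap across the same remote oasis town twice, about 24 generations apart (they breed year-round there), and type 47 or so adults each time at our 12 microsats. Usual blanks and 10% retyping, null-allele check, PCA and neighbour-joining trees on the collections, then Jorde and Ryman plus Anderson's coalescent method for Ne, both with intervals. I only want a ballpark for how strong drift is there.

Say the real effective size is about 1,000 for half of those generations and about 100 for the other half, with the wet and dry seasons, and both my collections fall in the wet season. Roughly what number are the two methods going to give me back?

Temporal methods measure the allele frequency change accumulated between collections, and each generation contributes roughly 1/(2Ne). Twelve generations at 1,000 contribute 0.006, and twelve at 100 contribute 0.060. The constant size giving that total of 0.066 over 24 generations is about 180, the harmonic mean. Collecting in the wet season both times doesn't alter this, because a population that rebounds keeps the frequency shifts acquired while it was small.

If the estimate came out badly wrong despite clean blanks, retyping and null-allele checks, one place to look would be whether the adults represented the town. A catch dominated by a few families would add apparent drift and lower the estimate. Here, ordinary sampling contributes about 1/47, or 0.021, which both methods allow for, and the drift signal is three times that. Halving the estimate would require each collection to behave like only about a dozen independent mosquitoes, which is unlikely with trapping spread across town.

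The other step those controls cannot see is the generation count. The estimate scales with the number assumed, and dormant eggs can slow turnover or carry alleles past the dry season. With year-round breeding and the seasonal effective sizes as stated, however, a modest error is likelier than a severalfold one. Assuming 24 generations when only 20 had passed would inflate the answer by 20%, leaving the ballpark intact.

Both methods should return roughly 180 to 200, with individual estimates plausibly falling between about 120 and 300 given this sample size and marker set. That is far below the wet-season 1,000 or the arithmetic mean of 550, and it is the right number for the overall strength of drift. It corresponds to losing about 0.3% of heterozygosity per generation, or 6% over the interval, with about nine-tenths of that occurring in the dry season.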